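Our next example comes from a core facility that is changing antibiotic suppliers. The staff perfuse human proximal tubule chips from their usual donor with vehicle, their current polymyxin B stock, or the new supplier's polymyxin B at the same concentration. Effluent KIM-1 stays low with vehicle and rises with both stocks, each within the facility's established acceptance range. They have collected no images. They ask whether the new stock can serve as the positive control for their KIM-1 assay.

Before answering, recall when this marker misleads us. Someone tests an unfamiliar compound, sees no rise, and declares it harmless because polymyxin B worked. But KIM-1 must be expressed and shed, and not every injury increases that process. The trace can be flat at ten times a concentration that causes cell death. That person needs to count dead cells in the chips and verify exposure before claiming an absence of injury.

Now look at what is in the new bottle. It is polymyxin B, which these chips are known to report, and the signal went up. Nobody is borrowing one compound's response to interpret another's silence. Raising KIM-1 is the very job the facility needs this stock to do.

So we read the data in the ordinary way. We take each chip as a replicate, compare both stocks with vehicle, and apply the existing acceptance range. The new stock meets it. The staff should record the lot number and put it into service, and they need no images to make that decision.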